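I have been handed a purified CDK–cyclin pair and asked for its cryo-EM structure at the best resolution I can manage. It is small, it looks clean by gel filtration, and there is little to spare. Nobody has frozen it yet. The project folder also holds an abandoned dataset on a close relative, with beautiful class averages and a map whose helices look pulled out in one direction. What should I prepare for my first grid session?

That stretched map suggests preferred orientation, which clean gel filtration cannot exclude for my complex. Tilting later would recover only some missing views, so I should fix the sample first. I'll order the lysine-rich, 21-residue additive peptide resembling cyclin B1's amino terminus and freeze 0.4 mg/mL protein with and without 200 µM of it. Maps near 2.3 Å are possible, but the evidence is thin. I'll therefore refine at least 500 movies from each condition in 3D, compare directional resolution, and commit only to grids giving broad angular coverage and unstreaked density.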